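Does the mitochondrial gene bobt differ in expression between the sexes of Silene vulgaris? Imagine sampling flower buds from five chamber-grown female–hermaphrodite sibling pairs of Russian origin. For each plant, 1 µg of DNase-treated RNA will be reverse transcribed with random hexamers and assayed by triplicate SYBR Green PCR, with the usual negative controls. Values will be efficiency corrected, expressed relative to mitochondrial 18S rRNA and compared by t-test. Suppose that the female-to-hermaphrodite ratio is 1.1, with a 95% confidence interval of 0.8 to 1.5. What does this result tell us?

The first consideration is the difference in abundance between target and reference. Mitochondrial 18S might make up roughly 0.1 to 1% of total RNA, or about a billion to ten billion copies per microgram, while bobt could be a hundred to several thousand times scarcer. That puts them about 7 to 12 cycles apart, within the range of qPCR. Reverse transcription should not run short, since a typical reaction supplies tens of picomoles or more of hexamers against a few picomoles of RNA, and about 10 nmol of each dNTP against 3 nmol of total template nucleotides. Very early 18S amplification could disturb baseline fitting, but ordinary cDNA dilution handles this, and the efficiency curves would expose it.

Residual mitochondrial DNA could pull the ratio towards one. To make a true doubling look like 1.1, however, it would have to contribute about nine times the signal of the lower transcript level. After DNase treatment, no-RT controls running even five cycles later would limit it to about 3%.

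The sample is also a mixture of tissues, and female buds lack fully developed anthers. Using mitochondrial 18S reasonably allows for differences in mitochondrial content, and hiding a twofold change would require a nearly matching shift in that reference, which there is no reason to expect. Dilution is more relevant to scope: a doubling in cells supplying a tenth of the transcript would raise the whole-bud value by only 10%.

The result therefore shows no detectable sex difference in bobt transcript abundance relative to mitochondrial 18S in buds of these plants. Female levels are plausibly between 20% lower and 50% higher, so a twofold difference is not supported, although a modest one remains possible. This argues against restoration of male fertility through a large, bud-wide reduction in bobt RNA, while leaving open effects on translation, protein or particular anther cells.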